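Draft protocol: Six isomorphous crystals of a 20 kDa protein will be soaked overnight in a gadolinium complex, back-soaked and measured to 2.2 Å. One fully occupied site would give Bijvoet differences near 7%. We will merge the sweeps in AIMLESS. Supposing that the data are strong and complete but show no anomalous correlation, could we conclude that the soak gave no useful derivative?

Comments: This resembles multi-crystal sulfur SAD, where a blank merge can wrongly condemn good crystals and a change of program can rescue them. The probable reason there is that scaling leaves errors comparable to the 1% differences being sought.

That explanation needs a very faint signal. A well-occupied gadolinium site would give about seven times as much, which conventional scaling routinely preserves. The usual reading therefore holds, and no second merging program is needed.

1. Merge the six sweeps in AIMLESS, with Friedel mates separate.
2. Read the half-set anomalous correlation by resolution shell.
3. If it is near zero even at low resolution, conclude that there is no well-occupied, ordered site.
4. Move on to another concentration or compound.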